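Is a rat's chin numb if the animal ignores every filament in a set designed for paws? Touch is tested by pressing with calibrated forces, and a feeding rat often withdraws its chin only at forces beyond the paw range. A scale built for one target can end before another begins to respond.

**Worked case**

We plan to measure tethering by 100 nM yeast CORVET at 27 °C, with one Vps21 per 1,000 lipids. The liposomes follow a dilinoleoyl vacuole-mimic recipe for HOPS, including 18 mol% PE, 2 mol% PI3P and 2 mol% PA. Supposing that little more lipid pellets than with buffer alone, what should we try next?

The negative would rest on one input level chosen for something else, and below threshold a working system looks like a broken one. HOPS is the paw, CORVET the chin, and PI3P content the force. Purifying the protein again would probably reproduce the disappointment.

Try stronger liposomes first. Yeast CORVET needs about 10 mol% PI3P to tether efficiently, a figure that comes from experiment and not from the analogy. Use that with 37.6 mol% PC, alongside a Rab-free control. Unlike force, however, PI3P does not suffice alone: it fails in plain dilinoleoyl PC/PE and in a palmitoyl-oleoyl version of the recipe. Keep all the other lipids as they are.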